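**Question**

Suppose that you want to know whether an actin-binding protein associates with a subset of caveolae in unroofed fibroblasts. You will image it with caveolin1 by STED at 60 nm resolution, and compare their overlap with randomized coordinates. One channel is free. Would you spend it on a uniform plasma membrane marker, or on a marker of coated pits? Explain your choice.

**Model answer**

The design treats being found together as evidence of belonging together. Whenever a method can't separate a structure from material beside it, that material inflates the structure's apparent contents. Loose pigment travelling with a purified photosynthetic complex is mistaken for built-in pigment in this way, until a further separation removes it.

Here the complex is the caveola, and the loose pigment is protein on the clathrin-coated structures that often adjoin it. Their signals can overlap at 60 nm, making a clathrin protein appear caveolar. Neither shuffled coordinates nor an evenly spread marker reproduces that adjacency, so the false association could pass both controls.

Choose the coated-pit marker, and stain clathrin heavy chain in the same sample. Overall overlap can't decide the matter, since about 20% fits either a subset partner or a clathrin protein. Score each caveola for candidate signal and distance from clathrin, starting with an unvalidated cutoff of about 110 nm and varying it. Accept association if signal persists on distant caveolae, above both chance and a parallel dynamin2 reference for clathrin-associated overlap.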